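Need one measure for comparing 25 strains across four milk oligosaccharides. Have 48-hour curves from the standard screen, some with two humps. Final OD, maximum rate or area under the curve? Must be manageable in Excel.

Use area under the curve over the full 48 hours. It captures lag, speed and yield in one number, and handles two humps without any curve fitting.

Subtract the matching uninoculated blank from each well, then use the trapezoid rule. With time in hours in A2:A98 and corrected OD in B2:B98 (readings every 30 minutes), the formula is:

=SUMPRODUCT(($A3:$A98-$A2:$A97)*(B3:B98+B2:B97)/2)

Adjust the last rows to fit your data and drag it across the wells, keeping the same time window for all of them. Then subtract each strain's area on no-sugar medium, if you have it, to remove growth on the base alone. Average the technical replicates within each run, and report the mean and standard deviation across independent runs. A 25 by 4 grid with a colour scale makes the patterns easy to see.

If the strains differ a lot in general vigour, express each corrected area as a percentage of that strain's corrected area on lactose or glucose, whichever your screen included. Keep the unscaled values too, because a strain that grows poorly on the reference sugar will look misleadingly good on everything else.

Final OD is better only if your question is purely about yield, and even then I'd take the maximum of a five-point moving average, since cultures can settle or lyse late on. Maximum rate suits questions about speed on clean, single-phase curves, but it is sensitive to noise and here could compare different growth phases between strains.

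Plot the curves before trusting the ranking, as a fast, modest grower and a late, strong one can have the same area. Flag any that are still rising at 48 hours, and those with two humps. A small first hump shared by many strains on one oligosaccharide may be contaminating lactose, so check the purity before counting it as use.

State the sugar concentration with your ranking. The usual 2% can understate growth, as Bifidobacterium infantis can yield more on less 2′-fucosyllactose. This may not hold for your strains or sugars, so before calling any weak or moderate, retest them at several concentrations from 0.2 to 2%, including 0.6 or 0.8%, and see whether the grade changes.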